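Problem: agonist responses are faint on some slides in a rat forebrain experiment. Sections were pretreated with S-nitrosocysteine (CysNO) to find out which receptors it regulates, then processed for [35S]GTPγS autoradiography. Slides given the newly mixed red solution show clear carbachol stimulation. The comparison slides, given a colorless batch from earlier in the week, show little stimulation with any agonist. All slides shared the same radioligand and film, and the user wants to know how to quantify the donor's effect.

Suspect the colorless batch first. CysNO left for two days in light and air can suppress nearly all receptor-stimulated binding. Fading shows that the donor has gone, but its decomposition products may be active. Dividing by these slides could make almost any fresh-donor response look enhanced.

1. Treat the old batch as a test substance. Run it beside untreated, pH-matched vehicle and fresh-donor sections. Cover several receptors, including adenosine A1, which fresh donor barely affects. If the old batch suppresses them all, reject it as a negative control.
2. Make fresh donor just before use. Combine one volume each of 100 mM sodium nitrite, 150 mM HCl and 100 mM cysteine. Leave for ten minutes in the dark, neutralize with 1.5 volumes of 100 mM NaOH, and check the concentration near 335 nm.
3. Apply 0.5–1 mM for an hour during GDP loading. Exclude light, include 1 mM EDTA and omit dithiothreitol.
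4. Measure basal binding in every condition, because fresh donor can raise it. Percent of control is 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal). Expect fresh donor to enhance muscarinic responses and reduce P2Y12 and lysophosphatidic acid responses.
5. Add 1 mM dithiothreitol or reduced glutathione to a parallel set during radioligand labeling. The fresh-donor effects should disappear.
6. Repeat with fresh S-nitrosoglutathione, and compare with nitroprusside and 8-bromo-cGMP. A reversible effect confined to the S-nitrosothiols supports S-nitrosylation without excluding S-thiolation.

Evidence on old stocks is limited to CysNO under one aging condition in brain sections. The inhibitor is unidentified, and neither its rate of appearance nor its reversal by thiols is established, so do not count on dithiothreitol to rescue these comparisons. Step 1 tells you how your own batch behaves, and a batch that proves inactive can still be used as a control.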